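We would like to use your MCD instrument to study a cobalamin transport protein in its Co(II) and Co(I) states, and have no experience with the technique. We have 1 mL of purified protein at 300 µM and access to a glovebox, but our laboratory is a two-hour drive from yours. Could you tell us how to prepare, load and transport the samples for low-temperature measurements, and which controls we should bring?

Load and freeze the samples in your glovebox, then bring them in a charged dry shipper. Ask us for cells and confirm the volume first.

Aim for 100 to 150 µM cobalamin-loaded protein in 55 to 60% degassed glycerol, testing a little for precipitation. Use HEPES, since phosphate shifts pH on freezing. Prepare Co(II) by mild reduction and Co(I) with titanium(III) citrate or photoreduction, although transport proteins may resist full reduction or release the cofactor. Check absorption spectra, fill without bubbles, and freeze promptly in liquid nitrogen. Practise with buffer until you get clear glasses.

Bring duplicates, a buffer blank containing reductant, and free cobalamin in both states. Co(I) is diamagnetic, so even slight Co(II) contamination can dominate at low temperature. Your Co(II) sample will let us subtract it.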